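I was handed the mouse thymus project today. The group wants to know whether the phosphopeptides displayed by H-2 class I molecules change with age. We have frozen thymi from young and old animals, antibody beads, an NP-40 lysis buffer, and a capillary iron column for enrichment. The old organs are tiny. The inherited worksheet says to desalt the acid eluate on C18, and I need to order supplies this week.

What will accompany my peptides off those beads? I expect residual NP-40, which C18 would concentrate into a source of ion suppression while possibly losing my most hydrophilic peptides. I will therefore order polyhydroxyethyl aspartamide resin for hydrophilic interaction (HILIC) tips.

Each dried sample, spiked with phosphopeptide standards, gets 10 µL of 200 mM ammonium formate (pH 3) and then 90 µL acetonitrile. I will load a conditioned 10 µL bed, wash with 100 µL of matching solvent, and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid.

Thymus is also packed with nuclei, and DNA could plug the capillary. My lysis buffer therefore needs 100 U/mL Benzonase and 2 mM MgCl₂, without EDTA.

Carboxylates would compete for iron, so I will esterify the thoroughly dried eluate in the hood, twice, with 80 µL anhydrous 3 M methanolic HCl. I must stop each round at 15 minutes to keep side products down.

Support for this cleanup is limited and comes from total peptides, so I will first try both tips on a divided young-thymus eluate.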